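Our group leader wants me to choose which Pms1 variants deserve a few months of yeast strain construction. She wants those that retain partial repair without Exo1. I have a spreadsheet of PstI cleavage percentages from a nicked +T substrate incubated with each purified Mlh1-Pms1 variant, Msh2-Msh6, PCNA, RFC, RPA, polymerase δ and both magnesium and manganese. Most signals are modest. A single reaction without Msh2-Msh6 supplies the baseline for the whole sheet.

My shortlist depends on whether these percentages represent synthesis. A variant could score simply by nicking the insertion-bearing strand near the extra T, because PstI will cut the other strand without any correction having occurred. Variants may differ in that nicking, so a shared baseline could scramble their order.

Before choosing, I will rerun each variant and wild type with and without polymerase, holding everything else constant, especially Msh2-Msh6. I will express fragments as a percentage of fragments plus full-length linear DNA, subtract each protein's own polymerase-free value, and keep both numbers visible. An endonuclease-dead complex should lose this background. As the correction is approximate, I will treat close scores as ties.

The spreadsheet's baseline has to go. It misses the incisions, and polymerase δ may displace more DNA when Msh2-Msh6 is absent, so subtracting it could also bury a useful variant. I will retest candidates with Msh2-Msh6(F337A), which still curbs displacement but recognizes mispairs poorly. Those whose partial activity disappears with that substitution will go forward to strain construction.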